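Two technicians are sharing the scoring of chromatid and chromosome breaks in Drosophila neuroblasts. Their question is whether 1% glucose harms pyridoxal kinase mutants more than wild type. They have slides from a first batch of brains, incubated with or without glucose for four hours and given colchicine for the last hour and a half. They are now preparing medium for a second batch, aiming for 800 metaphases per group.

If N cells are in mitosis and a fraction r resist colchicine, N × (1 − r) lose their spindles. Here r is near zero except in glucose-exposed mutants, where it is about 0.4. Matching the handling therefore cannot match the arrest.

Keeping 1.7 mM tyrosine in every dish for all four hours brings r to about 0.2. Pyridoxal phosphate lowers r too, but also lowers breakage, spoiling the measurement. On limited evidence tyrosine does not, so the first slides remain usable. Confirm this by scoring glucose-exposed mutants with and without tyrosine side by side.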